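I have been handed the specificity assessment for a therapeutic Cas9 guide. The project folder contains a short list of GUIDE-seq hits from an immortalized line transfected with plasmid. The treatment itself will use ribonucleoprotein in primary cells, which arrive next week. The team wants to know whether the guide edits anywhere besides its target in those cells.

My instinct is to treat the plasmid list as a worst case. But tagging misses some breaks, and susceptibility can shift between systems, so every listed site could be negative while another is edited. I therefore need a genome-wide prediction too, allowing up to three mismatches in the 19 PAM-proximal bases. I will pool both lists, keep the cell-line negatives, and deep-sequence everything in primary cells under treatment conditions against matched controls. There is little evidence on how common misses are, so I must look. My conclusion will cover only the tested sites, down to my detection limit.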